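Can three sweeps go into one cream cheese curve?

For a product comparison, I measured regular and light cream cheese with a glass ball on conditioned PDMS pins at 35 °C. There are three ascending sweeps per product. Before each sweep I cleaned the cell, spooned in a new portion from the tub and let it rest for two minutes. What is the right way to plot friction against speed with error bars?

Most people would take the mean of all three sweeps, and here that is correct. Trouble arises when an emulsion is swept repeatedly without reloading, because sliding can apparently leave a fat film that reduces later friction, more for some formulations than others. You cleaned and reloaded every time, so each curve is already a first sweep of fresh cheese, with no film carried over.

Plot each product's mean friction coefficient against speed on a logarithmic speed axis, using the standard deviation of its three portions for the error bars.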